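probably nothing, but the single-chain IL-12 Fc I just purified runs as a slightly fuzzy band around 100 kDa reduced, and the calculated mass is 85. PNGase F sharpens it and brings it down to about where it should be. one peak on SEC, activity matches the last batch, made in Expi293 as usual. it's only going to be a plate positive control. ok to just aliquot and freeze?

Yes, go ahead and freeze it. IL-12 and Fc both carry N-linked glycans, so a fuzzy band about 15 kDa above the calculated mass is normal from Expi293, and your PNGase F result confirms the explanation. With one SEC peak and matching activity, it needs no more testing.

1. Make single-use aliquots of about 10 to 20 µL in low-binding tubes, ideally at 0.1 mg/mL or above.
2. Add 0.1% BSA to any more dilute working stocks to limit losses to plastic, taking your A280 reading first.
3. Snap-freeze and store at −80 °C.

For molar concentrations, use the calculated polypeptide mass (170 kDa if it's the usual Fc homodimer), since A280 doesn't count the glycans.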